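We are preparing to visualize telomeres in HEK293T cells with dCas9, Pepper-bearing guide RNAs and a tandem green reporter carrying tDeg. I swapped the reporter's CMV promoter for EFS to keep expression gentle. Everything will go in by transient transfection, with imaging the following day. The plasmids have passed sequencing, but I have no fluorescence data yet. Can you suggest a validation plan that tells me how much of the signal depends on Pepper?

Your swap may not have gone far enough. Under these conditions EFS can still make more reporter than the cells seem able to dispose of, and the surplus would form a haze over your telomeres. Plan on only a doubling of fluorescence with Pepper if you keep it. UbC makes roughly a quarter as much transcript and gives about a tenfold rise. The still weaker miniCMV gives about sixfold, because scarcity of reporter starts to limit the signal.

1. Clone UbC and miniCMV versions, treating UbC as the favorite. This matters more than anything below.

2. Prepare paired wells for every promoter, one with circular Pepper and one lacking it. Match the aptamer expression across pairs and harvest at your planned imaging time.

3. From cytometry, obtain activation = mean with Pepper / mean without Pepper. Write down whether the means were corrected for autofluorescence, since corrected ratios run higher. Select the top ratio among constructs that have both a near-dark baseline and adequate brightness.

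4. Include a degron-free counterpart with the identical promoter. The tagged protein alone should be about a tenth as bright, and blocking the proteasome with MG132 should partly rescue it. Persistent glow from a correct plasmid calls for a qRT-PCR comparison of transcripts and a weaker promoter. Cutting the DNA dose is an option only if you verify that it helps.

5. Fit the reporter with an N-terminal nuclear localization signal. It should still switch, and you may see around half again as many foci.

6. If the spots are dim, use twelve split-GFP units under miniCMV, so that each bound molecule emits more.

Treat the fold changes as provisional. They have been established only narrowly, and saturation of degradation is an interpretation. Confirm your final construct under the microscope using guides with and without Pepper.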